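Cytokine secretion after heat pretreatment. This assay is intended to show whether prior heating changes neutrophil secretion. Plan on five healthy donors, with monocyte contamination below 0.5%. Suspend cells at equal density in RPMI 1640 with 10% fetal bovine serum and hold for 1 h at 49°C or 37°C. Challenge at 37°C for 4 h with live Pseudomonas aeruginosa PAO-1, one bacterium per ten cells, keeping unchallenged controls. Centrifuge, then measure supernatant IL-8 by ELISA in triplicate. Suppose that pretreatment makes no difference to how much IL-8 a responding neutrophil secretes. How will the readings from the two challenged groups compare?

Supernatant ELISA is a standard way to compare secretion by healthy cultured cells. It silently relies on equal starting densities giving similar numbers of functioning cells throughout the incubation, because the reading is roughly the number of responders multiplied by the output of each. Neutrophils make most of their induced IL-8 by new transcription and translation, so they must remain functional for hours.

The question is whether heated cells meet that requirement. A modest loss, roughly 10%, might disappear into donor variation, and fever temperatures would probably cause little more. However, 49°C is far beyond fever. An hour at that temperature denatures proteins, shuts down translation and should kill or irreversibly disable nearly all neutrophils. Serum will not prevent this, and some cells may still exclude a viability dye immediately afterwards.

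Leakage from dying cells could conceivably make up the difference, but resting neutrophils store little IL-8 compared with what they produce over four hours of stimulation. Any leakage would also appear in the heated, unchallenged control.

The 49°C challenged group should therefore read far below the 37°C challenged group, probably near its own unchallenged background, even though secretion per responding cell is assumed unchanged. The difference would reflect loss of responding cells. To test altered secretion, the pretreatment should be reduced to about 39 to 41°C, with viable cells counted after heating and after challenge. If 49°C is a transcription error, it should be corrected before work begins.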